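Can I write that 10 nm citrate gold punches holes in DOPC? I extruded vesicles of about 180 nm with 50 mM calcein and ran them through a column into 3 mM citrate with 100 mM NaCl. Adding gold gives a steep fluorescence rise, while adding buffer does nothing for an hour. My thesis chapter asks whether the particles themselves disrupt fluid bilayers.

Most people would subtract the buffer trace, normalise to Triton and blame the gold. However, that trace tests salt without particles, so it misses anything requiring both. Such gold can cause rapid leakage in 100 mM NaCl, yet bind and bend DOPC with negligible leakage in low salt.

The decisive step is to replace NaCl with sucrose. Collect a fresh vesicle batch in buffered sucrose and divide it between sucrose and NaCl media of identical buffer and pH. Match both to the measured osmolarity of your calcein solution. Run each with and without gold, holding the particle-to-lipid ratio fixed. After lysis, percentage release is 100 × (F − Fblank)/(FTriton − Fblank), with a separate blank per medium. Also run a pair without either osmolyte to check whether sugar protects the membrane.

If only saline supports release, write "salt-dependent leakage". If both do, added salt is unnecessary. Direct evidence for the salt effect is narrow, so your comparison matters. Leave out "punches holes", and examine binding and aggregation by electron microscopy and light scattering.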